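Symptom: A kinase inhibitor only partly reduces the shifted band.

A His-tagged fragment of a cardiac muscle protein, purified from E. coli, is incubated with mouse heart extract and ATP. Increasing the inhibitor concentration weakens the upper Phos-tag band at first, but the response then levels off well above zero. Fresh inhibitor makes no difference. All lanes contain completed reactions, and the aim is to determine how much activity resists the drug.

Measure how much substrate is shifted before it meets the extract. The bacterial host may have phosphorylated it, and no inhibitor can remove phosphate that is already attached. The prevalence of this problem is uncertain, so examine your own stock with and without phosphatase. A band that diminishes on treatment, and has no counterpart on an ordinary gel, indicates existing phosphorylation.

If you find one, digest the batch with untagged alkaline phosphatase until the band stops fading, unless your kinase depends on a priming phosphate. Remove the enzyme by Ni-NTA purification, because carryover would mimic inhibition. Dialyze into assay buffer containing neither phosphate nor EDTA, then inspect the substrate again, as removal may be incomplete.

Repeat the titration with a single batch, including a tube without extract and complete reactions quenched at the moment of mixing. For each dose, calculate upper/(upper + lower) and subtract the time-zero fraction. Only a gain that persists at high doses counts as resistant activity. A plateau equal to the starting fraction provides no evidence of it.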